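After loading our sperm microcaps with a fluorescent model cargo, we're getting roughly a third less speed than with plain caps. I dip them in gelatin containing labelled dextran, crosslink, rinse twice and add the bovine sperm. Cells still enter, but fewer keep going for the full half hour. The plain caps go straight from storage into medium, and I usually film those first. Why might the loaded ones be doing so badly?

I'd suspect the coating first, especially leftover crosslinker if you use glutaraldehyde. Two rinses may leave enough to harm sperm sitting against the gel, which would explain both slowing and early stopping. Quench aldehydes with 100 mM glycine for 30 to 60 minutes, wash four or five times, and equilibrate in medium for an hour. Check that enough fluorescence survives.

Filming order could also explain much of the gap, because the loaded caps get older sperm. Alternate the order and stagger sperm addition so that both groups are filmed after the same interval at 37 °C.

The third candidate is swollen gelatin narrowing the cavity or catching the midpiece. Shallower seating and an immediately restricted beat would point to this, and a more dilute dip with thorough draining should help. The dextran itself is less likely, unless the stock contains azide.

Next time, split one sample among plain caps, plain caps taken through crosslinking and rinsing, crosslinked gelatin caps without dextran, and fully loaded caps. Score them at 5, 15 and 30 minutes. If the gap vanishes, it was timing. If free sperm near treated caps also fade, something is leaching, while poor results only with dextran implicate that stock. If thin, quenched coatings still slow them, keep the cargo on the outside of the cap.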